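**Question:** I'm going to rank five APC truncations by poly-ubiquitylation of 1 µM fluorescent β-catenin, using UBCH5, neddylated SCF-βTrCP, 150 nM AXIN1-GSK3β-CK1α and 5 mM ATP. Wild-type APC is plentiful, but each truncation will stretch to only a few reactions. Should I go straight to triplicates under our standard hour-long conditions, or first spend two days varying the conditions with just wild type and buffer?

**Best answer:** Consider what your reaction can do without the thing you're testing. You have lots of catalyst, a long incubation and a fixed pool of substrate. Whenever success comes that easily, strong and weak performers end up with similar scores. For instance, white blood cells engulf beads with either a strong or a weak coating when fed by pipette, possibly because of the forced contact. The difference shows when cells and beads mix freely.

Your forcing comes from the fully active kinases on AXIN1, which send much of the β-catenin for ubiquitylation without any APC. If buffer gives 50% conversion, nothing can beat it by more than twofold. You could spend your scarce truncations and mistake partial activity for none.

So take the two days, and use them to find a partial block of GSK3. Titrate CHIR-99021 from 0 to 20 µM with matched DMSO, sampling at 15, 30 and 60 minutes. It suppresses the buffer reaction more than the APC reaction, and around 5 µM at 30 minutes you can expect a roughly sixfold gap. Pick the best ratio with a measurable buffer signal and substrate left over, then run your triplicates with that dose in every tube.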